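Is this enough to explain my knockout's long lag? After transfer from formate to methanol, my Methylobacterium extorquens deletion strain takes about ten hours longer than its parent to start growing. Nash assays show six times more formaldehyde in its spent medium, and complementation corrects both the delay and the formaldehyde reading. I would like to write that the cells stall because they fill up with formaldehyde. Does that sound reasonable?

You can't tell yet. A mutant that loses metabolites too readily can lag and release several times more formaldehyde while its internal pool and viability remain normal. Complementation would correct that too. You need to measure inside both strains.

Inoculate near OD600 0.2 so that stalled cultures provide enough biomass, and match lanthanide levels. Every two to three hours, plate for colonies and promptly pellet 5 mL at 16,000 × g. Remove all the medium, saving it for Nash and formate assays. Bead-beat the pellet in a small, recorded volume of Tris-saline, cooling between rounds, and clarify.

Incubate 50 µL lysate with 50 µL of 34 mM Purpald in NaOH for 20 minutes, add a fixed volume of 33 mM sodium periodate, and read at 550 nm against fresh standards. Internal concentration equals lysate concentration × resuspension volume ÷ total harvested cell volume.

An excess over the parent with falling viability supports toxicity. A normal pool and steady viability, with high external formaldehyde and formate, suggest carbon loss. Either conclusion remains correlational.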